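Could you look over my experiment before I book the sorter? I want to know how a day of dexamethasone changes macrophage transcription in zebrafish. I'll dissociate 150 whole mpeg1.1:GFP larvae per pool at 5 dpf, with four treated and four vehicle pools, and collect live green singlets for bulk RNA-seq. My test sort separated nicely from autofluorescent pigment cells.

At 5 dpf, *mpeg1.1* is also active in metaphocytes, dendritic-like cells, NK-like cells and neutrophils, so your clean gate holds a mixture whose proportions dexamethasone might shift.

Cross in a red *mfap4* reporter and collect double-positive cells. This remedy needs validation: compare them with GFP-only and total green cells by qPCR for *epcam* (metaphocytes), *eomesa* (NK-like), *mpx* (neutrophils) and especially *flt3* (dendritic-like). All should drop. Count remaining contaminants by in situ hybridization and check for excluded macrophages before fixing gates. If validation fails, sequence single cells and total the macrophage counts per pool.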